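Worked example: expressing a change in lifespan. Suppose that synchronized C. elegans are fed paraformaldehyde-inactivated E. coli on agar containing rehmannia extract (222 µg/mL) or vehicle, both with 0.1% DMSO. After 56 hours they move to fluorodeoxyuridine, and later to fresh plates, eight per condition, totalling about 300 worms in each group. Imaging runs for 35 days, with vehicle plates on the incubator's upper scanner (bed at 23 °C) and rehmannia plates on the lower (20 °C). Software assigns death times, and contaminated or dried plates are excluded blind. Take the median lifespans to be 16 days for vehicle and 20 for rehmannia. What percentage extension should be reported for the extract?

Going from 16 to 20 days is a 25% increase, but crediting it to the extract requires that the groups otherwise lived under the same conditions. Here every vehicle plate sat at 23 °C and every rehmannia plate at 20 °C, so treatment is completely confounded with scanner and temperature.

A few tenths of a degree between scanners would explain little of a four-day gap, but three degrees is a lot for C. elegans. The worms take on the temperature of their agar, and as a rough guide they live 1.4 to 1.6 times as long at 20 °C as at 25 °C. Interpolating gives a factor of roughly 1.2 to 1.3 over three degrees. Untreated worms with a median of 16 days on your upper scanner would therefore be expected to reach about 19 to 21 days on the lower one, which is just where your rehmannia group falls.

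The matched DMSO, automated scoring and blind exclusions do not remove this difference, and 300 worms per group only measure it more precisely. Nor can you adjust for scanner statistically, because neither scanner carried both treatments. A borrowed temperature correction would be too rough to reveal a modest benefit or harm.

You should not report a percentage extension for the extract from this run. You can say that the median was 25% longer with rehmannia at 20 °C than with vehicle at 23 °C, and that temperature probably explains most or all of it. Repeat the experiment with four plates of each condition on each scanner, in randomized positions and with the bed temperatures matched, then compare extract with vehicle within each scanner.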